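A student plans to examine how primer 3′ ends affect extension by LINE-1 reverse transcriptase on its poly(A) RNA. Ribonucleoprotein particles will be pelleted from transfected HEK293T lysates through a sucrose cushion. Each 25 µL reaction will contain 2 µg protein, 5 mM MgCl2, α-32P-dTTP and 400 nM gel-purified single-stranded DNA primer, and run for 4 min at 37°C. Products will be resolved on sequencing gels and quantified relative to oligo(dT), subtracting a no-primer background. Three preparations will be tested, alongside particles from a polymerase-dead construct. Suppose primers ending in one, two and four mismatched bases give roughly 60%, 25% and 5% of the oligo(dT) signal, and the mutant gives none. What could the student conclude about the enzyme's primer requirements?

I'll start with the pellet, because a sucrose cushion brings down much more than LINE-1 particles. Host polymerases or terminal transferase activities could label a primer, but the polymerase-dead preparation should contain those too. Its lack of signal ties the incorporation to LINE-1 reverse transcriptase.

The magnesium, though, would also support any co-purifying 3′ exonuclease. That could remove mismatches and hand the enzyme a matched end, with one base removed more readily than four. The mutant would not reveal this, since trimmed primers would remain unlabelled. How much trimming would I need? Each reaction holds 10 pmol of primer and only 2 µg of total protein, and lasts four minutes. Unless very little matched primer saturates the enzyme, reaching 60% of the oligo(dT) signal would require rapid trimming of a sizeable part of that pool, without destroying the thymidine tract behind it. I think that is less likely than direct extension, especially by a reverse transcriptase with no proofreading activity. Incubating an end-labelled primer under the same conditions would check for bulk trimming, and finding the mismatched bases retained in products would settle it.

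Gel purification largely removes shortened synthesis products that might otherwise provide matched ends. The labelled dTTP reports nucleotides incorporated, so signal depends on both the number of primers extended and the length added. Once a few thymidines have been added, however, every primer has the same matched end, so I expect the differences to arise mainly at initiation. Similar ladder lengths would support that.

The student can reasonably conclude that the enzyme prefers a 3′ end paired with poly(A) but does not strictly require one. One terminal mismatch is tolerated well, two substantially reduce extension, and four nearly abolish it. The 60%, 25% and 5% values are relative activities for these sequences and conditions, and may vary with the identity of the mismatched bases.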